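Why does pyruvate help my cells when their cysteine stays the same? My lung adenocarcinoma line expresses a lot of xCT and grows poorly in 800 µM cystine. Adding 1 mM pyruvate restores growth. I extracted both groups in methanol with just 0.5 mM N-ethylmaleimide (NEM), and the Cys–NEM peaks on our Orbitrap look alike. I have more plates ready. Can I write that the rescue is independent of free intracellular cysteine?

Best answer: Not yet. Pyruvate binds cysteine reversibly as a thiazolidine, 2MTDC. Even mild NEM pulls that cysteine back out, so your peak counts free plus bound cysteine and can completely hide a drop.

Extract the new plates in plain 80% methanol, without NEM. Use HILIC to measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate. Both appear at m/z 194.0482 in positive mode.

For standards, react 2.5 mM labelled cysteine with each triose phosphate separately at 1 mM for an hour at 37°C, then quench with ten volumes of your NEM solvent. Match extracts by cell volume, spike equally, confirm retention and fragmentation, and compare ratios of analyte to standard. Keep an unspiked aliquot for 2MTDC (m/z 190.0180, negative mode), since the standards carry NEM.

Lower conjugates with higher 2MTDC and undiminished Cys–NEM indicate sequestration, provided triose phosphates and conjugate export are unchanged. The evidence for these relative surrogates is limited, so check that yours rise with medium cystine and fall with 0.5 µM erastin.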